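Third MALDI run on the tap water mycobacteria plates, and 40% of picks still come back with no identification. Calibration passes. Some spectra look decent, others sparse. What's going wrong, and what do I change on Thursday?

You probably have two problems: poor extraction behind the sparse spectra, and library gaps, mixed picks or non-mycobacteria behind the decent ones.

- For sparse spectra, use fresh, pure growth without agar. Heat at 95 °C for 30 minutes, wash in ethanol and dry completely. Beat with 0.5 mm zirconia beads in about 20 µL acetonitrile, mix in an equal volume of 70% formic acid, and spin. Spot 1 µL in triplicate and overlay with fresh matrix.
- For decent spectra, search the current mycobacteria library before Thursday. Check purity and acid-fastness, and try the general library for anything not acid-fast. If failures cluster at stagnant taps or those with high heterotrophic counts, stain before re-extracting, since other organisms surviving decontamination can dominate antibiotic-free plates there.

Extract a known mycobacterium alongside, since calibration doesn't test extraction. If it identifies, send pure acid-fast isolates that still fail for hsp65 or rpoB sequencing, as many water species are poorly covered.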